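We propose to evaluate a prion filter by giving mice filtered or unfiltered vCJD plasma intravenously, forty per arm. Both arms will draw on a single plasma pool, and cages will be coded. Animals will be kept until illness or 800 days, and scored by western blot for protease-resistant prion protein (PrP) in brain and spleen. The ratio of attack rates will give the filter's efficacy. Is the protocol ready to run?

Review: Unequal starting doses would be the usual objection, but the shared pool disposes of that. My concern is that one marker is being asked to count every form of an outcome. A test built around the familiar form reports the others as absent if they lack what it recognises. Geneticists meet this with gene traps, which join a gene's RNA to a fluorescent reporter: splicing at a hidden site removes the sequence their primers target, so a glowing animal can test negative.

Here the blot recognises classical disease, and intravenous blood products also cause other forms. Some mice, including healthy-looking aged survivors, have abnormal PrP detectable only by spinal cord immunohistochemistry. Others develop transmissible neurological disease with no detectable abnormal PrP. These forms are relatively commoner after plasma than after the white-cell fraction, so a filter that shifts the presentation could be credited with preventing infection.

Please revise before starting. Add age-matched controls given uninfected plasma, and record limb and tail weakness. From every mouse, fix cervical, thoracic and lumbar cord and half the brain and spleen. Immunostain these regardless of the blot, and score lesions blind against the controls. Count specific deposits anywhere as infection, and unexplained signs or lesions without PrP as suspected disease. Then calculate efficacy for blot-positive, all infected, and infected plus suspected animals, treating protection that shrinks along that series as a sign of atypical breakthrough.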